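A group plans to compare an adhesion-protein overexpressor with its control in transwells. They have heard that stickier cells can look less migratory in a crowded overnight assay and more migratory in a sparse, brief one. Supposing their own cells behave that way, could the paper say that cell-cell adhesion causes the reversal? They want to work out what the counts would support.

Begin with how a cell comes to be counted. It must settle, attach, get clear of its neighbours and pass through a pore before fixation. The count combines all of these, and different protocols can weight them differently.

Crowding gives cells more neighbours to stick to, while an early stop favours those that start promptly. The ranking therefore need not hold across protocols. It does reverse for L1CAM-overexpressing C4-2 cells, which fall below controls in a dense, longer assay and exceed them in a sparse, shorter one. They probably hold each other on top, although a secreted attractant accumulating in the upper chamber could also retain them.

The first step is thus to establish whether the group's cells reverse at all. In 24-well inserts with 8 µm pores, run 2 × 10⁵ cells for 16 hours beside 2 × 10⁴ for an early time, piloted to give countable migration in both lines. With separate controls for each protocol, calculate R = test count / control count. A reversal puts the two values on opposite sides of 1.

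Two variables have changed, so that result belongs to their combination. To separate them, run both densities for an equal time. If R still shifts, density matters. If it does not, test duration with early and late counts at one density.

Density affects both cell contact and the build-up of secreted factors, so a density effect does not identify a mechanism. Examine the upper surface before swabbing. Extra clumps in dense test wells justify the words "consistent with adhesion", but not "caused by adhesion".

Finally, attachment contributes to an early count, so a statement about individual motility requires independent support, such as single-cell tracking.

Given a reversal, the paper should show both ratios, state firmly that the effect depends on assay conditions, and offer adhesion as a proposed explanation.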